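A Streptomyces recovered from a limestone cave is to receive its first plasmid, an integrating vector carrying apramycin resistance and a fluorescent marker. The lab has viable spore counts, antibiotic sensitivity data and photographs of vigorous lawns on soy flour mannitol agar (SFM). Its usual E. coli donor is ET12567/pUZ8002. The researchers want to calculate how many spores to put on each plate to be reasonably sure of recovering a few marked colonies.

Those lawns demonstrate growth, but nothing in hand measures transfer. To be counted, a recipient must acquire the plasmid, preserve and integrate it, and form a colony that someone recognizes. Roughly,

colonies = N × t × s × r,

where N is recipient colony-forming units and t, s and r are the successive probabilities. Raising N is useless if another factor is effectively zero.

Agar can make the product zero while supporting growth. Which factor it affects is unknown, and evidence across isolates is sparse, so media must be compared directly and first. The donor affects t and s: unmethylated DNA helps against methyl-specific restriction, but otherwise methylating S17-1 can be over ten times as productive. Finally, discarding plates early or rejecting odd colonies lowers r. The procedure follows.

1. Prepare casein starch agar (per liter, 10 g starch, 1 g casein, 0.5 g K₂HPO₄, 15 g agar; pH 7). Score seven-day sporulation on it, SFM and ISP4 at 30, 35 and 40 °C, and harvest the best.

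2. Pour both SFM and casein starch mating plates, plus any better sporulation medium, all with 10 mM MgCl₂. Sporulation is not a proven guide to mating.

3. Treat spores at 50 °C for ten minutes, then in broth at 37 °C for two hours.

4. On every medium, pair 10⁷ and 10⁸ spores with 10⁷–10⁸ washed cells of each donor. Add a plasmid-free donor control, which should yield nothing resistant.

5. Incubate for 14–20 hours at 30 °C. Overlay with nalidixic acid and apramycin, for example 50 µg/mL each over the whole plate volume, if the sensitivity data agree.

6. Wait at least ten days. Restreak shiny, sporeless colonies selectively without added magnesium or calcium, which can reversibly cause that appearance.

7. Verify both junctions, loss of the empty attachment site and fluorescence above wild type.

8. Calculate frequency as exconjugants divided by N, but choose by colony count, since the goal is a few clones.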